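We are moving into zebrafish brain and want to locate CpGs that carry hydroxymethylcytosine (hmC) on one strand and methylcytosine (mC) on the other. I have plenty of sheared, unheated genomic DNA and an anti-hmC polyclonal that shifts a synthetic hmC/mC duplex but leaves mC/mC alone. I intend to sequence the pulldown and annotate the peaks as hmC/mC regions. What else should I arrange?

Capture your DNA with the engineered MECP2 methyl-CpG-binding domain carrying K109T, V122A and S134N. Your antibody test does not establish selectivity for one pairing. A polyclonal that ignores mC/mC can bind both hmC/mC and hmC/hmC while largely missing hmC/C, so its peaks would represent neither your target alone nor total hmC. That pattern has limited support, but you can check yours by adding matched hmC/hmC and hmC/C probes to an antibody titration. Denaturing would erase the very pairing you want to map.

The engineered domain favours hmC/mC roughly 50-fold over hmC/hmC and over 100-fold over hmC/C, but only about tenfold over mC/mC. Because mC/mC is abundant, a background control is essential.

Split the DNA, keeping it double-stranded. Treat half with T4 β-glucosyltransferase and UDP-glucose to block binding at hmC/mC, and mock-treat the rest. Capture and sequence both identically. Peaks that disappear after treatment are your candidate hmC/mC regions, while those that remain are possible background. Allow for a substantial minority remaining, and measure that share in zebrafish yourself.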